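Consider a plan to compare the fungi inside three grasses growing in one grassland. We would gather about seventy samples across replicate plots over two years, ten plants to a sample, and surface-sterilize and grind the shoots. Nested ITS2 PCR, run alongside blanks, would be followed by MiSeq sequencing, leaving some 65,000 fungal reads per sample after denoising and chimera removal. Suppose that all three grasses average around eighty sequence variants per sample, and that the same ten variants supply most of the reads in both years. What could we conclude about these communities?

If this survey misled despite clean blanks, the likeliest cause would lie in the conversion of fungi into reads. Ribosomal copy number, primer matching and two rounds of PCR favor some taxa, and would favor the same ones in every host and year. Such biases can readily reorder the leading variants or hide a poorly amplified fungus. They are less likely to create the entire pattern, since the favored fungi must still be consistently present, and strongly uneven fungal communities are ordinary.

A step earlier, DNA surviving surface sterilization could make shared airborne fungi look like shared endophytes. Blanks cannot reveal this. To explain the result, however, residue would have to outweigh internal DNA across three hosts and two years. That is unlikely after a thorough hypochlorite treatment and rinsing, although it would be a real concern with ethanol alone. Some rare variants may be external either way.

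Sequencing depth is unlikely to have imposed the similar richness, because 65,000 reads is ample for about eighty variants.

Given effective surface cleaning, the reasonable conclusion is that the three grasses carry similar detectable richness per ten-plant sample, with a small, recurring set of variants dominating the reads and a longer tail of rare ones. That is consistent with a shared core of common colonists persisting over both years at this site. Variants are not species, and read shares are not biomass. Whether the hosts differ in their proportions of those ten, or in their rarer fungi, requires a direct comparison of composition.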